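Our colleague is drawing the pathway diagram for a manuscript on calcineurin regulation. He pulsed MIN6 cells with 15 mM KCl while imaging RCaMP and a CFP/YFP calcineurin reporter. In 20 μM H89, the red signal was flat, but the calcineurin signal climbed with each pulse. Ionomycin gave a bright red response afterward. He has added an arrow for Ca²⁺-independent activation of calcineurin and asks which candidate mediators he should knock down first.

The knockdowns should wait, because the new arrow depends on Ca²⁺ spikes being absent, and that has not been shown. A Ca²⁺-dependent enzyme responding to each pulse is itself a reason to doubt the flat trace.

The likely explanation is indicator affinity. Fractional occupancy at concentration C is about Cⁿ/(Kdⁿ + Cⁿ). With an illustrative Hill coefficient of 2, going from 50 to 150 nM uses only about 2% of the range of an early RCaMP, whose Kd is around 1 μM. The same rise uses 40% of the range of YC-Nano50, whose Kd is around 50 nM. Flooding cells with Ca²⁺ through ionomycin does not test sensitivity to such events.

He should do the following first.

1. Keep one set of dishes with the calcineurin reporter and RCaMP. Transfect a sister set with YC-Nano50 and RCaMP only, since the two CFP/YFP sensors cannot be read separately.
2. Give both sets identical KCl pulses, with and without H89, and include buffer-only exchanges. Add H89 before stimulation and replace it at each washout.
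3. Subtract background, then normalize YC-Nano50's yellow/cyan ratio and RCaMP's intensity to their baselines.
4. Verify that both indicators report every pulse in untreated cells.
5. Call spikes from YC-Nano50 in both conditions, counting only rises that follow a pulse, reverse, and exceed the exchange artifact.

If YC-Nano50 alone responds under H89, he should remove the arrow and write that spikes persist in parallel cells but escape RCaMP. Ordinary Ca²⁺-dependent activation would remain the simplest explanation. If neither responds, he must rule out saturation of YC-Nano50 at rest before writing that no spikes were detectable.

Even matching YC-Nano50 peaks would not prove equal amplitudes, because this sensor saturates and buffers Ca²⁺. Nor would these uncalibrated recordings exclude direct interference of H89 with RCaMP, or distinguish PKA inhibition from off-target effects.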